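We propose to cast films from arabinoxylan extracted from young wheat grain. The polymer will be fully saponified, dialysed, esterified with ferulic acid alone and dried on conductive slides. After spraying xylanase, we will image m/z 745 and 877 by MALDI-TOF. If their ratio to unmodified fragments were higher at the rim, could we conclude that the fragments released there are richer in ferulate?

The inference rests on peak position, which can't distinguish molecules that happen to coincide. A folded single DNA strand can likewise be misread as multistranded because it runs alongside such forms on a gel. For that error, though, a second species must exist.

Sections of young wheat supply one. Their abundant acetylated oligomers lay M+2 isotopes over these two ions, unless acetylxylan esterase accompanies the xylanase. In this proposal, however, saponification removes every acetyl ester, and only ferulate is put back. The interfering oligomers therefore can't arise.

I support the xylanase digest as written. A reproducibly higher ratio would justify the stated conclusion of relative enrichment at the rim.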